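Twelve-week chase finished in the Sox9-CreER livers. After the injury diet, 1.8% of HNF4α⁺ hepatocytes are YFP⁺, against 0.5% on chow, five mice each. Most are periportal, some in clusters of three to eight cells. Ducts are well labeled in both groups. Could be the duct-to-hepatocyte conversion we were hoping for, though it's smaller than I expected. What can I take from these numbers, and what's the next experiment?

The increase is compatible with conversion, but doesn't establish it. Sox9-CreER also labels some periportal hepatocytes, and your 0.5% on chow could reach 1.8% with about two extra doublings, giving just these small clusters. I think that is the likelier explanation. Lingering tamoxifen could also label hepatocytes that switch on Sox9 during injury, particularly with a washout under two or three weeks.

1. Use your existing sections to count clusters per portal tract and cells per cluster, treating each mouse as one replicate. Larger clusters without more of them favor expansion. More clusters, adjoining ducts and containing CK19⁺ HNF4α⁺ cells, would hint at conversion.
2. Make hepatocyte tracing your next experiment. Give reporter-only mice AAV8-TBG-Cre, around 2.5 × 10¹¹ genome copies, confirm over 99% labeling, and start the diet two weeks later. New unlabeled periportal clusters would indicate a nonhepatocyte source. Baseline labeling must be nearly complete to detect your 1.3 point difference.
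3. Confirm any positive result with Krt19-CreER, which is more duct specific but less efficient. Allow a four-week washout and include preinjury and no-tamoxifen controls.

A small contribution is normal with diet alone. Substantial conversion generally needs much longer injury or blocked hepatocyte proliferation, so an AAV8-p21 arm would make a useful positive control.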